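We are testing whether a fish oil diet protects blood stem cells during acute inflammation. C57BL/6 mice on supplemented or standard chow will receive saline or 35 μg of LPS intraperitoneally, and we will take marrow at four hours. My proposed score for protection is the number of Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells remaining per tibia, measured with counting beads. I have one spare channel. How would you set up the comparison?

Low counts in such an assay arise because LPS makes stem cells turn down CD201 within hours. A diet that merely preserved the marker would seem to save cells.

Put Sca-1 in your spare channel and count Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells in all four groups, since this total should hold at four hours. Compare the LPS-to-saline ratio between diets, then analyze CD201 within that population as its own outcome. Support for this gate's stability is narrow, so check for Sca-1 and c-Kit shifts on each diet.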